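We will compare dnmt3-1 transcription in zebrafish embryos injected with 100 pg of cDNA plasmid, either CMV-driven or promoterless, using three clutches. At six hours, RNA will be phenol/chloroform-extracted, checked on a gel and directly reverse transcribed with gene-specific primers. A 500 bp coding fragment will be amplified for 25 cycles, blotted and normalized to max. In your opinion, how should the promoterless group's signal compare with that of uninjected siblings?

Suppose the promoterless group gave a strong band despite intact RNA and even max signals. Neither check would reveal injected plasmid in the RNA. Phenol/chloroform extraction does not reliably remove DNA, even under acidic conditions, and no DNase step follows. Because the plasmid carries cDNA, it yields the same 500 bp product as the transcript, with no reverse transcription needed.

The amount is ample. For a plasmid of roughly 5 to 7 kb, 100 pg is around 15 million copies per embryo, and injected DNA persists and can replicate during early development. Even 1% carryover leaves over 100,000 copies per embryo, readily detected by 25 cycles and blotting, and probably rivalling or exceeding the endogenous message. Genomic DNA matters much less, since it is shared by all groups and supplies only thousands to tens of thousands of copies. Cryptic transcription from the plasmid is possible but probably minor beside direct amplification.

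The promoterless signal should therefore be clearly stronger than that of uninjected siblings, possibly approaching the CMV group's, mainly because of plasmid DNA. The RNA should be treated with DNase and each sample run without reverse transcriptase. Once those reactions are blank, the promoterless signal should fall close to the uninjected level.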